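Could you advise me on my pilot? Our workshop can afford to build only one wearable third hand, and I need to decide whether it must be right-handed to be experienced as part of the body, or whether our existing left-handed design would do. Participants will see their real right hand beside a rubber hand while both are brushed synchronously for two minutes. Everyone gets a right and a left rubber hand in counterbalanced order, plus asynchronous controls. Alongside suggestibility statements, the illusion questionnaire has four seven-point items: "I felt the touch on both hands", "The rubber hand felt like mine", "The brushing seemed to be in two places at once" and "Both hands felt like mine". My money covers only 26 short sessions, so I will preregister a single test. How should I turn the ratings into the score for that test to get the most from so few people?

Two of your four items can be answered with a firm yes by someone who feels no ownership at all. A participant watching two brushes move together may agree that the brushing seemed to be in two places, or even that touch was felt on both hands, while regarding the rubber one as a prop. That could happen with either model. Averaging all four items is tempting with 26 people, but if those two mostly reflect synchrony, they will dilute the handedness difference and could make your existing design look adequate.

The other two ask about what you need. "The rubber hand felt like mine" captures ownership, although it could also be endorsed if the rubber hand replaced the real one. "Both hands felt like mine" captures keeping the real hand as well. With the real hand in full view, replacement seems unlikely, so I expect these items to move together and their average to be steadier than either alone. There is one catch, which is that someone looking at a left and a right hand may take "both hands" to mean their ordinary pair.

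You could subtract the asynchronous ratings, but a plausible right hand may feel somewhat owned just from its appearance. Subtraction would remove that advantage, which matters for a wearable device, while adding the noise of two more ratings. Comparing each person with themselves already cancels a general tendency to agree, and counterbalancing handles order. Neither removes an expectation that the matching hand should work better, so your asynchronous and suggestibility ratings remain useful descriptive context.

I would average the two ownership items, subtract each person's synchronous left score from their synchronous right score, and preregister a one-sided paired t test for a right-hand advantage. I am fairly confident this is the best use of your sessions, though it gives good power only for differences of about half a standard deviation of those paired scores or more.

Tell participants beforehand that "both hands" means their real right hand and the rubber one. And keep the left-handed design only if its own ratings show agreement and the confidence interval excludes a loss you would care about, because a nonsignificant result could simply be inconclusive.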